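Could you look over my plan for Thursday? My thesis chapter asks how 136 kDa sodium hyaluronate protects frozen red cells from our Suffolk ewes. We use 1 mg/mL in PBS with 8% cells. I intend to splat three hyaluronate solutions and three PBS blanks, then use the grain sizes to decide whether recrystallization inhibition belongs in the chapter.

Add two groups: washed cells in PBS, and washed cells with hyaluronate, both at your 8%. Your polymer shows no obvious activity until the cells are there, when grain size drops by around 40%. Cells alone don't produce that drop, and your present plan would miss it.

Run all four groups in independent triplicate, judging the mixture against cells in PBS. Before accepting any negative, check that a reference inhibitor works both with and without cells. If the mixture gives smaller grains, keep inhibition in the chapter as a possible means of protection.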